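# Early readings can overstate lasting editing after transient transfection

When a prime editor is delivered to HEK293 cells by transient plasmid transfection without selection, the edited fraction, read by a fluorescent reporter, falls considerably in the days after a 72-hour measurement. The loss is especially large with polyethylenimine (PEI), but also occurs with gentler reagents. It happens even though cells carrying the correction, once sorted and recovered, keep pace with unedited cells.

Because edits are inherited, it is tempting to expect a rise and then a plateau. But only cells that took up the editor can be edited, and anything that sets them back lets their neighbors overtake them. A day-three reading then overstates your harvest, and the decline alone does not show that the edit harms growth.

The likely reason is delivery toxicity, with the cells that received the most reagent and DNA dying or lagging. Temporary harm from editor expression or DNA nicking is also possible.

The size of the decline isn't established at endogenous loci or with other editors, but don't assume stability there. The decline is absent in human induced pluripotent stem cells transfected with Lipofectamine Stem, where an early reading is a reasonable guide.

## What to do

- Replace PEI with Lipofectamine LTX, FuGENE 6 or TransIT-LT1. In HEK293 cells, these give a higher edited fraction and reduce the loss without eliminating it.
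- Compare edited fractions in replicate cultures at 72 hours and on your planned harvest day. A drop beyond replicate scatter means the early reading overstates your yield.
- If you suspect a lasting growth cost, mix sorted, recovered edited cells 1:1 with unedited cells and follow their share for twelve days.
- A workable alternative is to integrate the editor and guide on a piggyBac transposon, with puromycin resistance linked to the editor by a P2A peptide. Under continuous selection, an efficient reporter guide reaches roughly 50–70% editing over weeks, while a poor guide stays below 10%. Removing the transposon afterward can fail, so confirm removal by quantitative PCR.
- Drive an integrated editor with the CAG promoter rather than the CMV promoter of standard editor plasmids. In 293T cells, an integrated CMV editor does worse than transient lipofection, and CAG greatly improves editing. The gain isn't established for vectors carrying both editor and guide. If editing stays low, check editor expression before redesigning the guide.

By default, use a gentle reagent, compare constructs on matching days, and plan for unselected HEK293 cultures to hold a smaller edited fraction after passaging than at 72 hours.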